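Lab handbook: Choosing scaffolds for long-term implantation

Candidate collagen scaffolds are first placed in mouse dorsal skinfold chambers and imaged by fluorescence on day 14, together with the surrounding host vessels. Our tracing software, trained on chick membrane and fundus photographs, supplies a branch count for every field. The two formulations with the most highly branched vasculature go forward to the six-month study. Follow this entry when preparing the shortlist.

1. Before ranking, hand-count junctions around each formulation's thickest vessels, with overlays hidden and a fixed capillary rule, to obtain an independent reference.
2. Examine those vessels' overlays closely for internal meshes and repeatedly marked forks, because these reward scaffolds lying beside large vessels.
3. Compare automated/manual ratios across formulations. Good overlays and accurate lengths can conceal roughly tenfold overcounts, a tentative figure that cannot serve as a correction.
4. If false junctions are common or uneven, rank by manual counts, or vessel width may pick the winners.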